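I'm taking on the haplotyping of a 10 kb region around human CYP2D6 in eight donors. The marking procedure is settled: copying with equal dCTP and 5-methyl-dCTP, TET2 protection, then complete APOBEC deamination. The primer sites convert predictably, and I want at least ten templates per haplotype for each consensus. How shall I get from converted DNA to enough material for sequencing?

By then I'll have long molecules that differ considerably from what I started with. It's easy to think that, once the information is written, any faithful copying method will do. But fidelity and yield are separate matters, and a method that would copy accurately is useless if it seldom produces a whole copy.

If I reach for plain dNTPs, that may be my position, with little or no 10 kb product and too few templates for a consensus. I couldn't have deduced the remedy, because the mechanism is unknown. Duplex stabilisation is only a guess.

What is known, if only qualitatively, is that keeping 5-methyl-dCTP in the second PCR can rescue it without altering the pattern. I'll choose a long-range polymerase that reads uracil and incorporates it. My starting mix will have 100 µM each of 5-methyl-dCTP and dCTP, plus 200 µM each of the other three. I'll allow 10–15 minutes at 65–68 °C for extension, run a plain-dNTP tube for comparison, and keep the methylated reaction to the fewest cycles that give sufficient full-length DNA.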